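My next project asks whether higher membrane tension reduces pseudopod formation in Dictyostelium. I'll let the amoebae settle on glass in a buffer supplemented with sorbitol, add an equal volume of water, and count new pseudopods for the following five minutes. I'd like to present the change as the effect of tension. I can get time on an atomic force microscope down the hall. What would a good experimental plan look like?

The usual approach is to halve the osmolarity and take a tension increase for granted, but the dilution alone doesn't demonstrate one. In some adherent, stimulated cells, halving it leaves tether force not detectably higher, although a stronger dilution raises it. Results vary between labs, and that is reason to measure the response in your amoebae.

Measure your buffer's osmolarity, C₀. To reach a target C from volume V, add V(C₀/C − 1) of water. Begin with half and a quarter of the starting value, which take one and three volumes, and include an addition of undiluted buffer.

Pull single membrane tethers with the AFM and read the force step when each breaks. Do this on the same cells before the addition, immediately afterward and five minutes later. With bending rigidity constant, apparent tension scales with force squared.

If halving raises force, keep it. If only the stronger dilution does, look for the mildest effective dose between them. If neither does, check the assay and try stretching the cells on an elastic substrate. Count pseudopods under the verified condition, and confirm any dilution effect by stretch, since water changes more than tension.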